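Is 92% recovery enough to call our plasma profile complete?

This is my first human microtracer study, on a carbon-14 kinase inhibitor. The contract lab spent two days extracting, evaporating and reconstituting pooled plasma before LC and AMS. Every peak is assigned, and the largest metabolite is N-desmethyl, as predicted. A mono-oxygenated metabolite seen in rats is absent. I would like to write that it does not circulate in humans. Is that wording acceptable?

Not yet. That recovery tells you the carbon-14 reached the final extract, but says nothing about whether the molecules changed along the way. Over two days, an unstable hydroxylated metabolite could turn entirely into N-desmethyl. Because you expected that product, nothing would look wrong.

Ask for never-processed frozen aliquots from your profiled time points. Have the lab precipitate the proteins once with cold solvent and put the supernatant straight onto high-resolution LC-MS, without evaporating it. Run the AMS extract beside it for comparison. Check all anticipated metabolites, including the oxygen gain (+15.995 Da) and demethylation (−14.016 Da), using retention times and fragment spectra, and normalize their signals to parent.

If your missing compound shows up only in the quick preparation, it circulates, and the N-desmethyl peak may contain its label. Leave it unquantified until you have a calibrated assay that keeps it stable. Documented experience is slim, but carrying a spiked plasma blank through both preparations will test conversion for your compound. Meanwhile, write "not detected in processed extracts."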